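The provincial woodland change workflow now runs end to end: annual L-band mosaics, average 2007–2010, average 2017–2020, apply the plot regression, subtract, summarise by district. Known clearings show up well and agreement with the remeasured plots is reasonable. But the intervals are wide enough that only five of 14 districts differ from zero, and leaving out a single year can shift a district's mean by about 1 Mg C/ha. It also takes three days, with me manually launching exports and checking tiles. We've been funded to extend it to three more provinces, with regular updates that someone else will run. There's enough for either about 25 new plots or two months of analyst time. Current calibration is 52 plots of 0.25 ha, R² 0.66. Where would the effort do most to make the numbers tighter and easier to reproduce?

Take the analyst time. Your sensitivity to a single year points to offsets between mosaic strips, which averaging only dilutes and plots won't fix. Going from 52 to 77 plots would cut calibration error by only about 18%, and slope error mostly rescales change without altering its sign.

1. Spend a week splitting district uncertainty into plots, years and sensor offset. Check that each bootstrap draw uses the same regression for both periods, since independent draws inflate the intervals.
2. Give three weeks to screening strips. Soil moisture corrections can leave stripes, probably partly because the provider has already adjusted the mosaics. Instead, compute annual percentage change in linear power at 100 m for all 16 early and late year pairs. In overlapping windows about 240 km across track by 90 km along, split each map by days between acquisitions. Flag segments whose change quartiles, or share of wooded pixels above the overall median, fall outside the window's 10th to 90th percentiles. Mask areas flagged in most of their windows, then weight each year and its date by its surviving pairs.
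3. Take a week to harmonise sensors over stable sites, since screening misses bias shared by a whole period. The improvement isn't guaranteed, so check seams and clearings, and repeat the leave-one-year-out test and remeasured plot comparison. If stripes persist, try moisture-screened dry-season scenes, using PALSAR from the Alaska Satellite Facility and PALSAR-2 ScanSAR in Earth Engine.
4. Use the remainder to build one version-controlled script with a configuration file, batch exports, retries and automatic checks for gaps and seams. Pin the dataset versions, and have your successor run a province unaided before the analyst leaves.

Plots become the better buy if the new provinces contain woodland types or biomass outside your calibration, in which case make them 0.5 to 1 ha. Some districts will still overlap zero simply because little has changed.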